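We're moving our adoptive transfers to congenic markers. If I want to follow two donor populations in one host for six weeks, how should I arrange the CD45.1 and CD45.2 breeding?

I'd make the hosts CD45.1/CD45.2 heterozygotes, with one donor homozygous CD45.1 and the other homozygous CD45.2. The F1 hosts are tolerant of both alleles and both parental backgrounds, which matters over six weeks, when even weak rejection can look like a survival defect. Each donor is then single positive and the host is double positive.

Keep two homozygous colonies, C57BL/6 (CD45.2) and a CD45.1 congenic on the same substrain, and cross them to produce hosts. Every pup is usable, and three or four trios should supply a modest run of experiments. Allow about three months for the first adults. Don't intercross the F1s, as only half their pups will be heterozygous. Leave any knockout or transgenic donor on CD45.2, provided it is well backcrossed, and use CD45.1 for the control. If both donors need a TCR transgene, crossing it to homozygous CD45.1 takes two generations.

If you need knockout hosts or want to buy recipients, use CD45.2 hosts with CD45.1 and CD45.1/CD45.2 donors. This often works well, but both donors carry something foreign to the host, so pilot the full six weeks. For T cells, CD90.1 is another useful marker.

Check which CD45.1 strain you have, because traditional B6.SJL mice carry linked SJL genes, and some stocks have an Ncr1 mutation affecting NKp46. The CRISPR-made JAXBoy strain avoids this. Either way, include a wild-type versus wild-type transfer to reveal any marker bias, and match sexes, since females can reject male cells.

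Type the breeders by staining blood with A20 (CD45.1) and 104 (CD45.2), and use all three genotypes to set gates, as heterozygotes stain about half as brightly for each. Mix donors 1:1, run some of the actual inoculum, and normalize later ratios to it. Gate singlets carefully, and bleed at about one week for an engraftment baseline, so you can distinguish poor take from later loss.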